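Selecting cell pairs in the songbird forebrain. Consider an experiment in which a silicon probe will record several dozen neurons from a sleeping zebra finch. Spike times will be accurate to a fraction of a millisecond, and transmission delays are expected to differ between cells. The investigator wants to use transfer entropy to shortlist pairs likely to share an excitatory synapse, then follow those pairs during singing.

The customary shortlist takes the largest scores, but these can reflect reduced as well as increased firing. In random integrate-and-fire networks with sparse, irregular activity, anticorrelated pairs, usually unconnected, crowd the upper ranks. Keeping only positive pairs can raise recovery at 80% precision by a factor of seven to nine with 20 ms bins. For birds, this is grounds for checking the signs.

Timing comes first, because excitation measured at the wrong lag can appear negative. Search 1 ms cross-correlograms for positive peaks at plausible delays, and try signing each pair at its peak. Form the two-by-two table of lagged firing and silence, and retain the pair when its determinant, n11·n00 − n10·n01, is positive. Little changes where few high scorers are negative.

Then transform the retained scores with the skewness-minimizing power. Remove background by regressing on the product of the source's mean outgoing and target's mean incoming scores, calculated without that pair.

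Validate the complete procedure on simulations with finch-like rates and delays before shortlisting the highest residuals.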